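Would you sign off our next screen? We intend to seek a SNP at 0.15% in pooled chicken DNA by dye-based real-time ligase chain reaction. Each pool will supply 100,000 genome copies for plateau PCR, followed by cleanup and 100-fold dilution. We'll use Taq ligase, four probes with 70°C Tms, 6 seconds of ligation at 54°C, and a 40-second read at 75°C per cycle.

Sampling too few variant molecules would be most people's first fear, but your input provides about 150, which is ample.

What catches my eye is the lengthy pause for data collection with a working enzyme in the tube. Chemistry carries on through such pauses, and a chain reaction propagates whatever errors arise. Your ligase probably uses the read to connect probes loosely bound to wild-type DNA or one another. That advances the background, so a pool at 0.15% may be discarded as empty.

Make two changes before running. First, reduce the read to your cycler's shortest trustworthy setting, trying 15–30 seconds. Being five degrees above the probe Tms appears not to stop false ligation, and ten needless seconds can inflate detection and quantification limits about threefold, depending on the assay. Second, shorten one probe on each strand to a Tm of 65–67°C. Then remeasure both limits with frequency standards and about 25 wild-type samples, since good efficiency won't expose this background.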